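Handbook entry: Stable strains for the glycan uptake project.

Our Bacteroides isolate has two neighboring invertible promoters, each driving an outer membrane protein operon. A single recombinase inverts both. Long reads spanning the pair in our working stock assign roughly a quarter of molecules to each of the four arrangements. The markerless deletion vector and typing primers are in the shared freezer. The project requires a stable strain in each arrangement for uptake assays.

Most people would begin by deleting the recombinase and typing the mutants, and that is the right procedure for this isolate. Deletion preserves the arrangement a cell has at the time. This causes trouble when the starting culture is strongly skewed, because nearly every mutant inherits a common arrangement. Such strains call for restoring the recombinase on a replicating plasmid and then curing it. Our stock already contains all four arrangements in similar amounts, so that extra work is unnecessary.

1. Start matings directly from the working stock. This carries its mixture of arrangements into the experiment.
2. Collect integrants from several matings and resolve each separately. Descendants of one integrant may share an arrangement and should not be counted as independent.
3. Obtain about 16 independent, confirmed deletants. The formula n = ln(0.05)/ln(1 − p) gives 11 for a 95% chance of finding one specified arrangement at p = 0.25. Sixteen gives about the same assurance of finding all four.
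4. Type both promoters by orientation PCR. Collect further deletants until each arrangement has several independent isolates, so that a stray mutation is not mistaken for a promoter effect.
5. Restreak, and verify by PCR that the deletion vector and intact recombinase gene are absent. An unresolved integrant may still switch.
6. Passage and type again. Each promoter should show one orientation, and reappearance of the other suggests a mixed stock or another recombinase.
7. Sequence both switches. The number of inverted repeats can differ between isolates, and extra repeats have been associated with weaker transcription.
8. Measure RNA from both operons in every arrangement, because the state of one locus can affect output from the other.
9. Look for settling in standing cultures before normalizing uptake to optical density, since aggregation distorts the reading. Freeze the verified isolates with their typing records.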